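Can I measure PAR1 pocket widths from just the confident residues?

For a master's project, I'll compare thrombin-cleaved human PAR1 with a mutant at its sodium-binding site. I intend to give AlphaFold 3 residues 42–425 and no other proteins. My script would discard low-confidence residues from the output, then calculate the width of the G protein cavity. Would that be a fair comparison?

AlphaFold 3 positions the confident helices and the uncertain regions together, before your filter sees them. For human PAR1 without partners, it frequently puts the disordered C-terminal tail right in the G protein cavity. Your script could erase that tail and leave an apparently vacant pocket whose walls were built around it. The tail probably displaces those walls, and filtering cannot move them back.

Open about 25 unfiltered models per receptor and tally the insertions. If there are none, carry on and repeat the inspection on your final models.

Otherwise, predict residues 42–390 with identical seeds. Make sure the short helix after the last membrane span, helix 8, survives, and that a slightly different cutoff agrees. Compare histograms of the alpha-carbon distances 200–314 and 290–375, in full-length numbering, paying attention to how many models are narrow.

Finish with 100 models per receptor. If the histograms with and without the tail still match, either input is fine. If they shift for either receptor, use 42–390 for both and describe the shift in your thesis.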